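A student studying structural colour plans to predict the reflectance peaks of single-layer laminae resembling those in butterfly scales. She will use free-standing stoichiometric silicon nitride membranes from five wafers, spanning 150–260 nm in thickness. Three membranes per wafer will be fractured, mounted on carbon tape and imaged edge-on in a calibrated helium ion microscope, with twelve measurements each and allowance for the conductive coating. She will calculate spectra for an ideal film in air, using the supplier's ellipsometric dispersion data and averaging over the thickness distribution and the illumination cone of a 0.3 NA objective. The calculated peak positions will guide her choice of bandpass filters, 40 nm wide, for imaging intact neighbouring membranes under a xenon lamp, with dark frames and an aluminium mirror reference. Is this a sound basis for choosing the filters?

What matters to me is whether the thickness seen at a broken edge is the thickness light encounters in an intact neighbour. Stoichiometric silicon nitride carries high tensile stress, which fracture releases. However, the strain is roughly a few tenths of a percent, and the resulting thickness change is smaller still, shifting a peak by about a nanometre. The material is dense and brittle, so it should not shrink in vacuum or smear when broken. Any thinning during the release etch is captured because she measures finished membranes.

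The imaging could still add or remove apparent material. The coating is allowed for, and helium ions sputter little at ordinary imaging doses. Fragments may tilt on carbon tape, but a ten-degree error changes the projected thickness by only about 1.5 percent, provided she distinguishes the edge from the face. Neighbouring membranes on a wafer should be closely similar, and sampling three will reveal appreciable variation.

Turning thickness into colour, I take an index near 2.0, which puts a reflectance maximum at roughly 400 nm for the thinnest film and 690 nm for the thickest, with another near 420 nm for the latter. A rough thickness uncertainty of 2 percent moves these by 8 to 14 nm. Single-film peaks are much broader than her 40 nm filters, so little signal would be lost. The objective's cone causes a blue shift of around one percent at most, which she already includes. Visible absorption is slight, surface oxide is very thin, and a free-standing window really does have air on both sides.

On the detection side, xenon output and camera sensitivity vary with wavelength, but the mirror reference divides them out. Aluminium's reflectance varies too gently across the visible range to displace these peaks appreciably.

I think this is a sound basis for choosing the filters, and I would go ahead as planned. I am confident that the risk of missing a peak is small.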